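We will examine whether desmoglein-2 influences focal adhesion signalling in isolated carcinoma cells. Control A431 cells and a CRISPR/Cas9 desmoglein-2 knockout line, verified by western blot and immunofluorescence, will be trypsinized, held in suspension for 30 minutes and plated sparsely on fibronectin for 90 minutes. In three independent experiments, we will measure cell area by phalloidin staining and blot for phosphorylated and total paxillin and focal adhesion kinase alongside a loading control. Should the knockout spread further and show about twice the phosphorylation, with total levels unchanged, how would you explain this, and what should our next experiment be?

Let's imagine we credit desmoglein-2 and turn out to be wrong. Our blots and staining confirm that the protein is gone, but they cannot see what else changed when we made the line. Cas9 might have cut another gene, although with a well-chosen guide, a disruptive hit that happens to double adhesion signalling is unlikely. If the line came from one cell, we might also have picked a naturally strong spreader. That is more plausible, and all three experiments would inherit it, but it calls for confirmation without displacing the direct explanation.

Could we simply be seeing weaker junctions? After dissociation and only 90 minutes at sparse density, few cells will touch, so that should contribute little.

Our best reading is therefore that desmoglein-2 restrains spreading and integrin signalling independently of cell-cell contact. Unchanged totals point to greater phosphorylation of existing FAK and paxillin, perhaps through Rap1 and integrin activation, although spreading and phosphorylation reinforce each other. Next, we should re-express guide-resistant desmoglein-2 at near-normal levels and repeat the assay beside control and empty-vector knockout cells. We expect both area and phosphorylation to fall towards control values, which would exclude off-target and clonal explanations together.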